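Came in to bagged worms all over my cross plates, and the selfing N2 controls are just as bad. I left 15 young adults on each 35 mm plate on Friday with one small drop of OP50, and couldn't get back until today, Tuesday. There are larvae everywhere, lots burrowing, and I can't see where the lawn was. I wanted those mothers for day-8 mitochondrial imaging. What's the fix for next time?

They starved. Fifteen adults and their progeny quickly exhaust one drop of OP50, and starving mothers retain eggs, which hatch inside them.

Next time, mate for about 24 hours on the small spot, then move the mothers, without males, to well-seeded 60 mm plates at about five per plate. Transfer every day or two until laying ends. For an unavoidable long weekend, use two or three per 100 mm plate with a thick lawn of tenfold concentrated OP50. Setting up the cross on Monday puts peak laying within the working week.

Start about three times as many mothers as you need. Some won't mate, and about half of those that do can eventually bag even when fed, because reproduction continues as egg laying deteriorates. This varies between labs, so check your own losses by day 8. Don't image this batch's survivors, because starvation remodels mitochondria, but you can recover cross-progeny onto fresh food.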